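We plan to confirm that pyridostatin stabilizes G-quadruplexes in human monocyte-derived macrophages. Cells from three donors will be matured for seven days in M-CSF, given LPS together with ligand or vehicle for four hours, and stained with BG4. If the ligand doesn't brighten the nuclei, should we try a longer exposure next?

Before changing the time, notice that both groups are being stimulated while the drug acts. Where a stimulus alters the turnover of the thing being measured, a final snapshot can miss a real drug effect.

That happens in a mouse macrophage line. LPS added with or before pyridostatin cancels the BG4 increase, yet the combination still suppresses cytokines. Possibly transcription stalls and stops providing DNA that can fold. For human cells this is only a suspicion, but it could make you dismiss an active ligand.

Stay at four hours and pilot four conditions per donor: vehicle, ligand alone, LPS alone and both together. Use your functional dose, checked for viability with LPS present. Judge stabilization by mean nuclear intensity with ligand alone divided by that with vehicle. If that ratio consistently exceeds one while the LPS pair stays flat, your cells share the masking, and the unstimulated pair is the one to rely on.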